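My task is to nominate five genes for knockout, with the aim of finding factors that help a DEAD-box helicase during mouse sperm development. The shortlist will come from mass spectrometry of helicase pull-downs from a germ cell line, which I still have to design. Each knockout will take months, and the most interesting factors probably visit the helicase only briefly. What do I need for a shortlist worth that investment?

A quick ranking from one E→Q “trap” could omit my best targets. That motif II change secures Vasa's partner but weakens DDX43's recovery of Ago3 without added ATP, for all its ATP-dependent RNA clamping.

I want wild-type bait, starting with lysis in 1 mM EDTA and no magnesium or ATP. The gain is established only for those two complexes in a silkworm line. I also want magnesium plus ATP or AMP-PNP, since nucleotide recruits some partners and evicts others. I'll choose my five genes from hits exceeding tag-only background in either condition.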